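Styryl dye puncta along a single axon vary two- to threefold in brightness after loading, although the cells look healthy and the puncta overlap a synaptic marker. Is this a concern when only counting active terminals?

No, a two- to threefold range is normal. Boutons on the same axon differ considerably in recycling pool size and release probability, so they take up different amounts of dye. With healthy cells and overlap with a synaptic marker, you can go ahead and count.

Brightness only matters if dim terminals fall below your detection threshold, and a few habits guard against that:

- Use a saturating load, such as 600 to 900 pulses at 10 Hz or 90 s of high potassium, so that weak terminals are labelled too.
- Set the threshold from background noise, for example three standard deviations above local background, and keep that rule and the imaging settings the same across groups.
- Unload with a second stimulus and count the puncta that dim clearly more than unstimulated ones. This excludes dye stuck to debris or trapped in endosomes.
- Report active terminals per length of axon or as a fraction of marker-positive puncta, with size limits so that merged neighbours aren't counted as one.

If you're comparing conditions, remember that a treatment which makes every bouton dimmer can look like a loss of terminals. Plot the intensity distributions and recount with a slightly higher and lower threshold. If the dimmest puncta sit clear of the cutoff and your conclusion holds, the counts are sound.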